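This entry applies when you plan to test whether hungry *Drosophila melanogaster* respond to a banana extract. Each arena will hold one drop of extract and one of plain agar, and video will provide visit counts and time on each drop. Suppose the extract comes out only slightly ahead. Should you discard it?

**Possible cause.** The control may be drawing flies. In laboratory leaf assays, starved females of the related *D. suzukii* pay agar at least five times the visits they pay water, with over ten times the contact time, and foods sometimes fail to stand clear of it. Whether *D. melanogaster* does likewise is an open question that you can test.

**Check.** Make sure the agar holds its shape for a full session in an empty arena. Using equal volumes, set up roughly eight arenas for each of three pairs: agar and water, extract and water, and extract and agar. Refill the water as it shrinks. Read each pair separately. Subtracting an agar baseline is unsafe, since interest in agar can shift with whatever lies next to it.

**Action.** Do not take a narrow lead as proof that the extract is inactive. Where agar and water score alike, use refilled water as your control. Where agar outdraws water and alters the verdict, report both comparisons and test an inert bead to learn whether any object attracts visits.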